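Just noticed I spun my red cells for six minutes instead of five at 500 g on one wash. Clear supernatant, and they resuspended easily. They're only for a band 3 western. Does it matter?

No, it doesn't matter, so carry on with your prep. Red cells are routinely washed for five to ten minutes at 500 g or considerably harder, and an extra minute won't change the amount of band 3 or how it runs. The clear supernatant and easy resuspension are just what you want to see. There's no need to repeat the wash or give the other samples a matching spin.

For the blot itself, these are the steps that make a difference:

- Remove the buffy coat thoroughly, keep the lysis cold and add protease inhibitors, because white cell proteases readily clip band 3.
- If you're making ghosts, wash them until they're pale, so that haemoglobin doesn't skew your protein assay.
- Warm the samples in SDS buffer at 37 °C for 15 to 30 minutes, since boiling can aggregate band 3.
- Load lightly. About 1 µg of ghost protein is usually plenty, as band 3 makes up roughly a quarter of it.

Expect a broad, slightly fuzzy band around 95 to 100 kDa, which reflects its normal glycosylation.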